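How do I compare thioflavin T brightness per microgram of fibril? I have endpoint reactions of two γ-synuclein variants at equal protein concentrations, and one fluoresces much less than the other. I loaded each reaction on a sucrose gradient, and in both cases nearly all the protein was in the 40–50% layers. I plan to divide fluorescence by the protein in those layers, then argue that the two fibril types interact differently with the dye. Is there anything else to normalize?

Your denominator needs another measurement. Dense synuclein oligomers can travel to the same layers as fibrils, so the dimmer reaction might simply contain less fibril. Finding fibrils there by microscopy would not tell you their share of the mass. Such oligomers can, however, stay in the supernatant during a short spin without sucrose, which lets you separate them.

Do the following for each variant.

1. Mix the reaction without sonication and save some unspun.
2. Centrifuge a known volume in reaction buffer for 30 minutes at 100,000g.
3. Compare supernatant with unspun sample by densitometry or HPLC. Their concentration ratio is s, and fibril concentration is total concentration × (1 − s). This is the number your argument depends on.
4. Put the supernatant straight onto a 10–50% sucrose step gradient for 4 hours at 113,000g. Give fresh monomer, preformed fibrils and unspun reaction their own tubes.
5. Quantify every fraction by SDS-PAGE, bottom included, allowing for volume. Check the sum against the load. Let m be the share of recovered protein lying where the monomer control runs.
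6. Calculate monomer as 100 × s × m percent and oligomer as 100 × s × (1 − m) percent. Fragile or small oligomers may score as monomer.
7. Image the bottom fractions with and without pelleting. If short fibrils escaped the first spin, extend it and confirm that it clears the fibril control. Image the pellet too, since you can only call it fibril if it looks fibrillar.

Now read fluorescence in the whole reaction and its supernatant under identical conditions, within the linear range. Subtract the supernatant signal and divide by the fibril mass in the well. If the gap between variants disappears, fibril amount explains it.

Hidden dense oligomers are known mainly from one variant, so yours may have none. Measure both rather than borrowing a correction.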